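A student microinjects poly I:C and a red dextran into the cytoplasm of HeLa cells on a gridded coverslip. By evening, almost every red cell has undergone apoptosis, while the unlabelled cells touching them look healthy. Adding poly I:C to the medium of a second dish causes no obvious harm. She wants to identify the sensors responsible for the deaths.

**What would most people try first?**
They would delete only cytosolic sensors. Yet healthy neighbours merely argue against leakage, leaving the injected cell's own endosomes untested.

**How could a harmless signal matter?**
Endosomal TLR3-type signalling barely kills while cFLIP restrains caspase 8. Once PKR halts translation, cFLIP decays and that signal turns deadly.

**What should she do?**
She should film injected wild-type, PKR-knockout, TRIF-knockout and double-knockout cells, and separately block endosomal acidification. In HeLa, expect TRIF loss to protect partly and double loss fully.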